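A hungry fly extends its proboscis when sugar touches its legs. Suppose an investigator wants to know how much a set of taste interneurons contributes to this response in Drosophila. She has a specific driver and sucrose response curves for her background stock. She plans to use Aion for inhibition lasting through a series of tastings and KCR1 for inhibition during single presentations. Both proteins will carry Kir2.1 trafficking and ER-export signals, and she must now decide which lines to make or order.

Expression should be chosen separately for each protein. It is tempting to put both at 20xUAS, but strong expression of trafficking-enhanced Aion can disrupt behavior without activating light. Illumination may still reduce proboscis extension significantly, so the experiment appears successful while the depressed baseline understates the neurons' role. Dark leak and protein overload are possible causes, although neither is proven.

First, select the lines. Place the bistable anion channel Aion in a 5xUAS vector such as pUAST-attB. The attP2 site is workable, though not known to be best. For the potassium channel KCR1, order a validated 20xUAS line, since these can silence while sparing unlit behavior and 5xUAS is untested. Do not rely on a Kv2.1 soma-targeting motif to strengthen Aion, because its benefit in mammalian neurons may not carry over to flies.

Second, and most importantly, establish that each line behaves normally unlit. Obtain sucrose response curves from retinal-fed driver-plus-opsin flies and from equally starved driver-only and effector-only flies. If the curves differ, eliminate stray light, including the microscope lamp, because slow channels integrate it over minutes. Give Aion flies 595 nm closing light and test again. Reduce expression if the deficit remains.

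Third, measure extension before, during, and after inhibition. For Aion, begin with about 5 seconds of 460 nm light at 8 mW/cm² and end inhibition with 595 nm light. Judge the depth of inhibition against an established silencer, such as GtACR1, under the same driver.

Finally, adopt the lowest tested expression that combines normal unlit responses, adequate inhibition, and recovery. Raise UAS copy number only when ample retinal and light still give weak inhibition, holding the landing site fixed and repeating the unlit curves.

These starting points are provisional. The evidence for 5xUAS Aion is confined to one class of larval neuron, and strong KCR1 expression can also do harm, so the investigator's own controls must decide.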